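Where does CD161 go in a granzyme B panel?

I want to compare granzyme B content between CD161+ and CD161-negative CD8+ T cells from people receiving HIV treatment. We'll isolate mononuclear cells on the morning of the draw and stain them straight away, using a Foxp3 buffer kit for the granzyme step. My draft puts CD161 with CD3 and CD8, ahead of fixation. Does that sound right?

Yes. Staining order becomes a concern when cells have been stimulated, since 12 hours of PMA/ionomycin reduces the proportion with detectable surface CD161. Yours go directly from isolation to staining, and surface staining suits resting cells. Permeabilizing them afterward for granzyme B doesn't create that problem, so you have no need to compare orders. Include a viability dye and your usual fluorescence-minus-one controls. Then follow your draft: label CD3, CD8 and CD161, fix and permeabilize, and stain granzyme B.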